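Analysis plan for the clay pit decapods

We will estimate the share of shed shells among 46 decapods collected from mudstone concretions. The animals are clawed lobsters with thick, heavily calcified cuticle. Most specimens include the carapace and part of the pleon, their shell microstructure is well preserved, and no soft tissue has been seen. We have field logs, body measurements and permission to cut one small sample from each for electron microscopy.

We will read endocuticle lamination in the usual way, on the basis that decapods resorb inner cuticle before moulting. This reading misleads in thin-shelled prawns, whose moults can remain as finely laminated as their carcasses. Our specimens are thick-shelled, heavily calcified lobsters, the kind of animal for which the criterion was developed, so that objection does not apply and we will proceed.

1. We will photograph each specimen before cutting, recording the positions of the carapace, sternum, limbs and pleon. The field logs will supply evidence about currents and speed of burial.

2. We will sample the same carapace region in every individual and prepare flat sections perpendicular to the surface, marking the outer face. Broken edges will be avoided because their layers separate and their faces are easily confused.

3. We will image the full depth of the cuticle and score the endocuticle as well laminated, lacking lamination or unreadable. Altered or incomplete sections will count as unreadable.

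4. Well-laminated specimens will be entered as probable carcasses. Those that have lost lamination in otherwise sound cuticle will be entered as probable moults. The qualifier reflects the limited material behind the criterion, even in lobsters.

5. As a routine check for our species, we will compare these readings with specimens whose disarticulation and burial setting independently indicate their origin. Conflicting cases and unreadable sections will remain indeterminate.

6. We will give no weight to missing muscle, since these concretions show no sign of preserving it. Thinning and abrasion of the inner surface will also be left out, because neither is an established indicator.

7. We will report counts in all three categories, with the evidence for each specimen. The estimated moult share will be the number of probable moults divided by the sum of probable moults and probable carcasses.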